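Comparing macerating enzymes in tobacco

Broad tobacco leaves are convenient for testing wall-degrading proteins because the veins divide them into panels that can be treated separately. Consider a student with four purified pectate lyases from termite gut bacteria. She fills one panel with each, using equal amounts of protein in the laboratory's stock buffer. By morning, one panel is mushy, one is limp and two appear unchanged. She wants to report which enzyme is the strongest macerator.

Naming a winner now could mistake a good fit to the stock buffer for a better enzyme. The unchanged panels may contain powerful lyases held several pH units from where they work.

The student should first plot activity against pH for each protein. Overlapping acetate, MES, Tris and glycine buffers cover roughly 3.8 to 10, and cleavage of polygalacturonate in the presence of calcium raises absorbance at 235 nm. If the four curves are alike, one suitable buffer will serve. Otherwise, each protein is dialyzed into buffer at its own peak, omitting phosphate to keep calcium dissolved, and its activity is confirmed.

She then infiltrates at 0.5 mg/mL with uniform calcium. The opposite panel receives that protein's final dialysate, which reveals buffer injury, and another receives inactivated enzyme. Readings begin at five hours and continue daily for up to a week, distinguishing soft tissue from dry lesions.

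Her report should state the pH behind each rank. How often buffers reorder enzymes is poorly documented, but stock-buffer panels on the same leaves will answer that for her four.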